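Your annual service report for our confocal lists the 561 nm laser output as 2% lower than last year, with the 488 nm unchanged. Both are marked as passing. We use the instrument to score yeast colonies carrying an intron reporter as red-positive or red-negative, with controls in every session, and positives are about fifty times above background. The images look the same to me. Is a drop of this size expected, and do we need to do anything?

Yes, a 2% drop is expected, and you don't need to do anything. Lasers drift a little as they age, and a difference this small is also within the usual uncertainty of the power measurement itself.

It won't affect your scoring. Positives at about fifty times background would still be about forty-nine times background at worst, and your controls in each session would reveal any change that mattered. Keep your current settings, file the report and carry on.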